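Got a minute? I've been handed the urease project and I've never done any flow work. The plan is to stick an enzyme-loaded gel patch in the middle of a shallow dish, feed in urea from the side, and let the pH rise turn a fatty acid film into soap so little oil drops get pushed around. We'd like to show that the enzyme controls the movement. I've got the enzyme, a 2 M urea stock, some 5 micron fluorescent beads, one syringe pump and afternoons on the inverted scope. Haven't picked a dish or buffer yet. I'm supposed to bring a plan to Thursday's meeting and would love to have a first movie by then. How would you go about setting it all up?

I'd aim for one movie with active enzyme and one with a boiled control by Thursday, and add pumping once that works. Try these starting conditions:

- Use a 35 mm glass-bottomed dish with 3 mL of 1 mM phosphate at pH 6. Stronger buffer will swallow the pH rise.
- Mix urease, about 100 U/mL, into 1.5% low-melting agarose at 37 °C. Set a thin 5 mm patch in the centre and rinse it.
- Check the patch in 50 mM urea with phenol red. You want pink within minutes; otherwise, add more enzyme.
- In a fresh dish, spread a trace of oleic acid and float a few 0.5 µL mineral oil drops. Confirm separately that a little dilute base moves them.
- Dilute your urea to 200 mM in buffer, since 2 M sinks strongly. Pipette 100 µL beside the patch first, then try pumping at 5 µL/min for 20 minutes through taped-down tubing.

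Film at your lowest magnification, about 5 frames per second, with a lid against draughts. Expect drops to move away from the patch, then slow as soap spreads. Add beads later to map the flow underneath.

To show enzyme control, propose three dishes each of active enzyme, boiled enzyme and no urea, then an enzyme loading series. Include a no-film control too, with the same urea feed, because urease patches can drive convection by themselves and the feed may add to it. Outward movement alone won't show that soap is responsible, so compare the bead flow and where the drops end up separately, with and without the film.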